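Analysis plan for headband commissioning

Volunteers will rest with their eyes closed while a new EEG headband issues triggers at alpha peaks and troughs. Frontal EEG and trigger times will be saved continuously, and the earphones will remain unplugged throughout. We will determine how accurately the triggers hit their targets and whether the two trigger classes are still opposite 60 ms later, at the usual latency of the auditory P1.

Zero-phase filtering can make opposite phases appear to merge when a subsequent evoked response spreads backward into the estimate. With the earphones unplugged, the triggers evoke nothing, so the standard analysis applies.

We will filter the continuous EEG forward and backward between 0.75 and 1.25 times each volunteer's alpha frequency, then take Hilbert angles at 0 and 60 ms. The angle and length of the mean of exp(i × (measured − target)), in radians, will give bias and consistency at the trigger. We will report separation at 60 ms as the difference between circular means.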